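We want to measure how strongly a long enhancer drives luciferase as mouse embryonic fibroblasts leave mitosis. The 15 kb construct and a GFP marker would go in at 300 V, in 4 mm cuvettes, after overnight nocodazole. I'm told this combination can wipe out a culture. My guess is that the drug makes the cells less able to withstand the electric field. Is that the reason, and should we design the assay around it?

Your explanation is the likely one, though it has not been proved. Untreated cells generally come through 300 V with concentrated, ethanol-washed DNA, which fits your idea. However, the combined toxicity of plasmid and drug could produce the same deaths.

Do plan for the loss, since a gentler pulse helps under either explanation. In a fibroblast line of this type, your proposed conditions kill most cells, but over four fifths survive 250 V after 15 hours of nocodazole, with efficient transfection. Heavy losses could make a good enhancer look weak, or leave too little signal to normalize.

Other labs' experience is uneven, so run a pilot. Give one culture 700 ng/ml for 15 hours, harvest it with its floating cells, and split the live cells evenly among an unpulsed survival control, 250 V and 300 V. Use a single clean DNA mix. Count living GFP-positive cells the day after, since luciferase also reflects the activity you want to measure. Run the enhancer and its promoter-only control at 250 V, unless that count shows no advantage over 300 V.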